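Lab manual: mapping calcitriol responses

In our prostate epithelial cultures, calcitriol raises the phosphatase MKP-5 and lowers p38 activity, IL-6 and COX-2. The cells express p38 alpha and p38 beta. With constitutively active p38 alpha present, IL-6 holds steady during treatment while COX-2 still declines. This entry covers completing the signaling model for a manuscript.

Deplete each p38 isoform separately and test MKP-5 before assigning COX-2 to another pathway. The IL-6 result validates the construct for an alpha output, but COX-2 could depend on beta, which was never restored.

1. Confirm which isoforms calcitriol inhibits, because each is a candidate.
2. Compare their individual knockdowns, checking specificity and reading IL-6 and COX-2 from the same cultures. This carries the most weight, as it shows whether the outputs follow different isoforms. Combine ineffective knockdowns to expose overlap.
3. Try two distinct inhibitors covering alpha and beta, without calcitriol. A COX-2 decrease with each argues for p38 involvement.
4. Knock down the vitamin D receptor and MKP-5, one at a time, under calcitriol. A smaller decrease places COX-2 below them, though MKP-5 also acts on JNK.
5. If these results converge on beta, describe it as the probable mediator and add active beta during treatment. Knockdown shows what sustains COX-2, while rescue tests what explains the hormone's effect.
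6. Draw a separate branch if confirmed inhibition of all affected isoforms spares COX-2, or restoring them all fails, because those tests address every candidate.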